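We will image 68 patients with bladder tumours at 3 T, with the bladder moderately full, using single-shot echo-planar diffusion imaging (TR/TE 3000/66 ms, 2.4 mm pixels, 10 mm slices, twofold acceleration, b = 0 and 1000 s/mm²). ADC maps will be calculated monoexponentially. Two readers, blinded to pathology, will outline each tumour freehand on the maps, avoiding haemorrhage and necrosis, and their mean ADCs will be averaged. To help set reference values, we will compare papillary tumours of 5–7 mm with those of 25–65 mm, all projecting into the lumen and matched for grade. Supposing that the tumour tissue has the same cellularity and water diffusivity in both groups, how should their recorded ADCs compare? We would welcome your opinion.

Each voxel's ADC is calculated from the combined signal of everything inside it. A 5–7 mm tumour cannot fill a 10 mm slice, so even its central voxels will include surrounding material, mostly urine for a lesion projecting into the lumen. It is also only two or three pixels wide, and echo-planar blurring adds further mixing. Tumours of 25–65 mm contain plenty of voxels that are entirely tumour.

Would the mixing be enough to matter? Taking rough ADCs of 1.0 × 10⁻³ mm²/s for tumour and 3.0 × 10⁻³ for urine, a voxel drawing half its b = 0 signal from each would read about 1.6 × 10⁻³. Careful outlining cannot remove urine within the slice, and averaging two readers preserves the bias.

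The small tumours should therefore record substantially higher, and probably more variable, ADCs despite identical tissue. For reference values, use slices of about 2–3 mm with finer pixels, or include only tumours large enough to provide interior voxels clear of urine.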